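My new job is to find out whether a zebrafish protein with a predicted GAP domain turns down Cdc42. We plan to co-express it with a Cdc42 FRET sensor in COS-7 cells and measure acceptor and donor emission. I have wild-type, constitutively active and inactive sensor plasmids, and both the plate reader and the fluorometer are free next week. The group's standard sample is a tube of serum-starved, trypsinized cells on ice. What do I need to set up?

I'm looking for a decrease, so I first need to know that the sensor starts high enough to show one. TC10 in HEK293T cells is the warning here. That wild-type sensor is almost fully on in fixed, attached cells, yet sits at baseline in a starved, trypsinized, chilled suspension. If mine did the same, our standard tube would give a negative answer however good the fish protein was.

I don't know that Cdc42 in COS-7 behaves that way, so I'll run a pilot with all three sensor plasmids, each prepared in two ways.

For the attached version, I'll seed on poly-L-lysine-coated plates and leave the serum in. Forty-eight hours after transfection, the wells get 1.0% formaldehyde in PBS for 15 minutes and two PBS washes, then go straight into the reader.

For the suspended version, I'll begin a 6-hour serum starvation at 48 hours, in medium with 2.0% bovine serum albumin. A PBS wash and brief trypsinization follow. I'll resuspend in cold PBS and hold the cells on ice, unfixed, until I scan them.

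Next I'll calculate acceptor/donor ratios and place wild type between the inactive floor and the active ceiling. The mutants must get exactly the same handling as the wild type they bracket. I'm comparing complete preparations, serum and temperature included, so whichever I choose has to be carried over unchanged.

The real experiment will then compare sensor plus fish protein with sensor alone, and a lower ratio will be the response I'm after. The fluorometer remains a reasonable choice if the pilot puts suspended wild type well clear of the floor. Unless I see that, I'm booking the plate reader and using attached, unstarved cells.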